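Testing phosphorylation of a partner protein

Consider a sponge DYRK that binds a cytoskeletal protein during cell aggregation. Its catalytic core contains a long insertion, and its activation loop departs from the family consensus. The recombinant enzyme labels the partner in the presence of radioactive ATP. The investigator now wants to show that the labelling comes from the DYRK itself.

This requires a control whose inactivity has been measured. The customary β3 lysine-to-alanine substitution can leave an atypical DYRK about half active, even when it acts dominantly in cells, and the persisting band could be misread as contamination. How often this occurs is unknown.

Make activation-loop and catalytic-aspartate mutants as well. Compare all variants at equal concentration within the linear range, subtract a mock purification's signal, and divide by the similarly corrected wild-type signal. Choose a well-folded variant near zero, whether or not it disturbs aggregation.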